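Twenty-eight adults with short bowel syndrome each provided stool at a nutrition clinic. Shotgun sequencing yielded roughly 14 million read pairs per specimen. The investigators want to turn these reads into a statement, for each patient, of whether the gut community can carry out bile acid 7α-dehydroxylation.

Sequencing samples DNA roughly at random, so expected fragments equal read pairs × carrier abundance × gene length / genome length. Here, a 500 bp gene in a 3.5 Mb genome at 0.1% abundance gives two fragments. Rare carriers can thus be missed.

Now suppose a noncarrier at 10% has a similarly sized homolog. It offers a hundred times more fragments, so even occasional misassignment mimics a carrier. This probably explains why baiA, baiB, baiCD, baiF and baiH can all appear in stool nearly devoid of secondary bile acids. Each has common relatives, making their agreement uninformative.

It follows that specificity should decide. Accept baiE accompanied by baiG or baiI, call samples lacking all three negative, and review the rest. Forced decisions follow baiE, since production can occur without either companion.

Finally, divergent carriers go unseen without matching references. Search Clostridium scindens, Oscillospiraceae, Dorea AM58-8 and Eubacterium c-25 proteins alongside decoy homologs, requiring two independent fragments at 80% identity over 30 residues. Merely lowering identity admits stray baiE-like genes.

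These cutoffs and markers are provisional, so verify some calls by measuring deoxycholic and lithocholic acids.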